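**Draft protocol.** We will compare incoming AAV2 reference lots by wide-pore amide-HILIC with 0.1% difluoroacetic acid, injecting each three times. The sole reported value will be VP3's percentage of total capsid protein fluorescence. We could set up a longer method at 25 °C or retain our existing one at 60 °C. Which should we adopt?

**Comments.** Quantities here come from adjacent windows, and species that migrate together get booked under one name. On DNA gels, for instance, folded intact strands can run with cut ones and inflate apparent cleavage. At 60 °C, some VP1 will similarly be booked as VP2, potentially halving their ratio. Measuring that ratio would call for 25 °C.

Your calculation, however, uses VP1 and VP2 only as a sum in the denominator. Moving area between them changes neither that sum nor VP3's area, so the overlap cannot alter your answer. Retain the existing method.

1. Run each lot in triplicate at 60 °C.
2. Integrate VP3, which elutes first, and the remaining capsid protein peaks as usual.
3. Divide VP3's area by the total, multiply by 100, and report the mean for each lot.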